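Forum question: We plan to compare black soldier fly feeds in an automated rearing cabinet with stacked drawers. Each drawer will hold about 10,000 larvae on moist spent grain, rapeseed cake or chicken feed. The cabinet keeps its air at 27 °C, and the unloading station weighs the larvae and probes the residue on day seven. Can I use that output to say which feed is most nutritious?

Best answer: You could credit nutrition for a gap that also involves temperature. In ordinary rearing boxes, these feeds can differ by over 20 °C at the core around day three, yet read alike at harvest. Check for this in your drawers by probing cores and edges daily, with three drawers per feed. A hot core won't prove heat damage, since spent grain's fibre could both insulate and digest poorly. If feeds diverge more than replicate drawers do, withhold the nutritional ranking and report growth as the effect of each feed plus the conditions it creates.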